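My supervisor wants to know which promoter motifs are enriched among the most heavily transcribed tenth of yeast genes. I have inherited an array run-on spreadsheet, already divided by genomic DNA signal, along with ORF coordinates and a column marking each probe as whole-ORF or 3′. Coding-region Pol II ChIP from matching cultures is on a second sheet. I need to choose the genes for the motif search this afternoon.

Subtract the run-on's excess length trend before choosing any genes. Run-on falls with length more steeply than ChIP, so my search could end up finding motifs of short genes, even with the step between probe types leveled. I'll z-score both log2 datasets over shared genes, then fit lowess curves against length within each probe type. Bias is the run-on curve minus the ChIP curve, and I'll select on run-on z minus bias. This trusts ChIP's trend and rests on one platform, so I'll first check that our curves actually differ.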